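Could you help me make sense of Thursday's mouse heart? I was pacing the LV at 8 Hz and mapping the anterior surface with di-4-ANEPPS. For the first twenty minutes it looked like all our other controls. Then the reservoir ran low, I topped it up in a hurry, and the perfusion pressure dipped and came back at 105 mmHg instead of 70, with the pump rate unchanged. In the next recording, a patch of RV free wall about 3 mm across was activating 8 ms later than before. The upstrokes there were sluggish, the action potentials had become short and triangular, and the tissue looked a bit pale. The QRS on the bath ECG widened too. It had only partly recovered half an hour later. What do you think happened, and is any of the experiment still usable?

My best bet is an air embolus in the right coronary supply, introduced when the reservoir ran low. Higher pressure at constant flow means higher resistance, and a pale patch with slow upstrokes and short, triangular action potentials is typical of ischaemia. The late activation would also widen the QRS. A 50% pressure rise suggests that the obstruction extended beyond the patch you could see.

Debris from the bottom of the reservoir comes second, and would look much the same. An emptied bubble trap would favour air, while sediment would favour debris. Cold or poorly gassed buffer should have affected the whole heart.

The first twenty minutes are usable as control data if they meet your usual criteria. Exclude everything after the pressure dip, including the LV, and record why. If the protocol needed a paired later measurement, replace the heart.

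Before the next run, flush the line, fit a fresh inline filter and refill the bubble trap just above the cannula. Mark a minimum reservoir level and keep warmed, gassed, filtered buffer ready to pour down the wall. If air gets in again, vent it through a side port before it reaches the aorta. Once it is in the coronaries, allow ten minutes for pressure, colour and QRS to recover, and stop if they don't.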